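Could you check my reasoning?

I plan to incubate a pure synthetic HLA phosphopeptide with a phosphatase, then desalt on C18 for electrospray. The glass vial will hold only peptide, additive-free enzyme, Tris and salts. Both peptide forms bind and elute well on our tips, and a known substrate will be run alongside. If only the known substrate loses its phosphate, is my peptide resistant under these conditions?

Reply: Most people would suspect dead enzyme, but your known substrate would exclude that.

A negative result from a mixture also raises the possibility that other ingredients hid the product, as inhibitors in sheep swab DNA hide mycoplasma from PCR. Immunopurified HLA peptides get hydrophilic interaction cleanup because C18 can lose poorly retained peptides and carry over detergents and polymers, which probably suppress ionisation.

That interference needs a source, and your vial has no lysate, detergent or such polymer. Its salts wash off C18, and both peptide forms are recovered. Use your ordinary tips, and if the starting peptide remains with no product, report it as resistant under those conditions.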